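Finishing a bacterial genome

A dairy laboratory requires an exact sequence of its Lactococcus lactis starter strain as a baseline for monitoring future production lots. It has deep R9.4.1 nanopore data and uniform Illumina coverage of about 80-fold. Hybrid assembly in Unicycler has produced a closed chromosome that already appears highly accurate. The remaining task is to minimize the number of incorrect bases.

Run medaka once with the basecaller-matched model, followed by one to four rounds of short-read NextPolish. Short-read polishing alone typically leaves dozens of errors, probably because repeats need long reads for correction. Medaka temporarily raises the count from tens to as many as thousands, but these are chiefly homopolymer indels, which NextPolish removes to leave a handful. Never stop at medaka, and expect the benefit to shrink or vanish if Illumina coverage is patchy. Because evidence across species is limited, compare final assemblies made with and without medaka against both read sets.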